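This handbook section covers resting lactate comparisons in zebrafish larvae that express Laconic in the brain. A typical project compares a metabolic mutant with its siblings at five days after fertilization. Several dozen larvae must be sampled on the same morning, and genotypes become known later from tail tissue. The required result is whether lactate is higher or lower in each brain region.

Imaging every larva alive stretches out sampling and may be unnecessary. Relative Laconic differences survive brief cold fixation in adult fly mushroom bodies, but evidence is limited and fish need their own validation.

1. Bathe freshly dissected brains from euthanized larvae in 40 mM lactate or PBS, then follow steps 2 to 4. Proceed only if lactate lowers R, because otherwise a null result means nothing. If it fails, image live.
2. Keep dissection in PBS equally brief for all brains, since metabolism continues until fixation.
3. Fix in ice-cold 4% paraformaldehyde for 40 minutes, rinse, and mount in one medium. Uniform handling keeps processing effects from resembling genotype effects.
4. Excite near 458 nm, unmix the background, and calculate R = YFP/CFP by region, because pooling dilutes local changes.
5. Compare one value per brain for each region. Binding reduces FRET, so higher R means less lactate.
6. Store lactate controls with any delayed slides, because shelf life is unknown. Report direction only, as fixation may shrink the response.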